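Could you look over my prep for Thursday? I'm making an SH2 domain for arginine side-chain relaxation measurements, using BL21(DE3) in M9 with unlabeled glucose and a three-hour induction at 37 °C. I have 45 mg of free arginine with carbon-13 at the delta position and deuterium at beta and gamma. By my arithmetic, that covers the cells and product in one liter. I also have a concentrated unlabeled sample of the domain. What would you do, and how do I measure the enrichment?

Cut the culture to 500 mL, so that your stock gives 90 mg/L. Arithmetic based on cell and product mass underestimates the dose by about half, even though arginine inhibits its own synthesis. Uptake into protein is sigmoidal: labeling is weak through about 40 mg/L, then rises beyond 85% at 80–120 mg/L. Your liter would sit near the foot of that rise.

Add the arginine at an OD600 of about 0.6, wait 30 minutes, and induce for your usual three hours.

Afterward, record 1H–13C HSQC spectra of both samples. Average the labeled-to-reference height ratios of the methyl peaks to get s, which corrects for concentration and scans. Take the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, skipping reference peaks near the noise. Your deuterated peaks will lie about 0.2 ppm lower in carbon. Average 0.011 × R/s across residues for the labeled fraction. It is approximate, because deuteration can inflate heights.

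Other groups have had mixed results with these doses, so do this check before booking the relaxation experiments.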